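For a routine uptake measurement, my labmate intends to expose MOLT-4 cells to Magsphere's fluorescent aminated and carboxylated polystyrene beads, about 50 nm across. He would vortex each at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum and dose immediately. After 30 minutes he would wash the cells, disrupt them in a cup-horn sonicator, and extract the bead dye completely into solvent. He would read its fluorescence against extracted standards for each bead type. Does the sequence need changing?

The sequence is sound. A cup-horn deserves attention in this kind of work because it aggregates Magsphere's roughly 50 nm aminated beads in RPMI 1640 with 5% fetal bovine serum, while the carboxylated beads stay mostly single. When that happens before dosing, the cells meet particles that differ in clumping as well as surface chemistry.

In his procedure, the sonicator comes in after exposure has ended and the cells have been washed. It cannot alter what they encountered. Any clumping in the lysate is also beside the point, because he measures dye that has been fully extracted from the beads. His dosing suspensions are freshly vortexed, which is the right handling for the aminated product.

He should subtract the signal from unexposed cells, convert fluorescence to bead mass with the matching standard curve, and divide by cell number. As usual for a washed-cell assay, the result is cell-associated bead mass, including beads bound to the outside. He can run the experiment as written, with the cup-horn lysis included.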